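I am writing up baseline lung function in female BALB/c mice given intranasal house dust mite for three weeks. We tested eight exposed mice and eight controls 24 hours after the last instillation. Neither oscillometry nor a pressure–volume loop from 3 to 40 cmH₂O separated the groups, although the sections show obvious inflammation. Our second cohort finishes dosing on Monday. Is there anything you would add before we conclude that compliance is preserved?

The compliance loss you see in this model depends heavily on the maneuver. Expect around 3% with oscillometry, 6% with your partial loop, and 35% with a full-range loop from degassed lungs. Your peak pressure is already sufficient. What you probably lack is a common starting air volume.

Book the second cohort for Tuesday through Thursday, since the deficit roughly halves by day ten.

1. Run your existing measurements first, as the mice will not survive degassing.
2. Maintain deep anesthesia, give 100% oxygen for about five minutes, and seal the airway for a similar time.
3. Raise pressure slowly to 40 cmH₂O, then lower it to −10, watching for leaks.
4. Fit volume against pressure on the straight part of deflation, around 3–7 cmH₂O, identically for every mouse.

Make that slope your main endpoint. Eight per group should be ample, whereas oscillometry would need well over a hundred, though these expectations rest on one laboratory's experience. Label each result by maneuver, and drop “preserved,” because your first cohort cannot establish it.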